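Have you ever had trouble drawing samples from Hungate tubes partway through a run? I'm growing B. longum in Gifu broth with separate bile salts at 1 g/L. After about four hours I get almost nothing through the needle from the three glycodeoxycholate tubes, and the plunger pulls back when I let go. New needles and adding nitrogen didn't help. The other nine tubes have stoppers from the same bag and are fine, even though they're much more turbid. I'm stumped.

The broth in those three tubes has most likely formed a soft gel that plugs the needle. Gifu broth with 1 g/L glycodeoxycholate can gradually set during incubation. The mechanism is uncertain, but B. longum acidifies the medium and deconjugates glycodeoxycholate to deoxycholate, and both bile acids can gel or precipitate as the pH falls. The plunger springs back because you are pulling a vacuum behind the blockage. Your checks already argue against stoppers, low tube pressure and cell density.

I'd sacrifice one tube and work through these steps:

1. Draw from the headspace with the tube upright. If gas comes easily, the problem is in the liquid. Tilt the tube and look for a wobbling mass, grains or strings.
2. Open it, measure the pH and bring a portion to 7.5 to 8 with NaOH. Prompt thinning or clearing supports a bile acid gel or precipitate.
3. If it stays stringy, add DNase I at about 100 µg/mL with 5 mM magnesium chloride for 30 minutes at 37°C. Thinning means DNA from lysed cells, the next likeliest cause. Otherwise, check under the microscope for clumps bound by polysaccharide.
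4. Acidify sterile glycodeoxycholate broth to the culture's pH and incubate it. If it stays fluid while the culture responds to alkali, deconjugation is probably involved.

Next time, reduce glycodeoxycholate to 0.5 g/L. The other salts can stay at 1 g/L, or run them all at about 1 mM to compare toxicity. Pilot the full run with and without your strain, checking flow hourly. If it still thickens, go lower, or buffer all twelve tubes with 100 mM MOPS at about pH 7 and use a smaller inoculum. Dilution and buffering both soften the bile challenge, so keep those results separate from this run's.

For 1 g/L or more, I'd determine the minimum inhibitory concentration anaerobically on MRS agar with cysteine. If the conditions must stay as they are, or the cause is DNA or clumping, prepare one tube per time point and harvest it whole. Dilute the contents in warm, reduced 100 mM phosphate at pH 7.5, add DNase if needed, vortex until fully dispersed and plate promptly. An 18 gauge needle may get some liquid out, but it can leave cells behind in the gel, so I wouldn't trust those counts or the late ODs.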